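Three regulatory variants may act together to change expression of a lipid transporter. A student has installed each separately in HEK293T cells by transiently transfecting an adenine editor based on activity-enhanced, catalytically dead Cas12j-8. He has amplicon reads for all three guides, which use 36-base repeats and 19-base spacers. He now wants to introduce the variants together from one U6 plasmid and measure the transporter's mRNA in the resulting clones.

**Question 1. What should he build to obtain those clones?**

He should put three consecutive repeat-spacer units between U6 and the terminator, with no tRNAs or ribozymes. Allowing seven bases for initiation and termination, the insert is 3 × (36 + 19) + 7 = 172 bases, plus cloning ends.

**Question 2. Doesn't the inactive RuvC site rule that out?**

It does not. RuvC is required for array processing in vitro, but in HEK293T cells plain three-spacer arrays support roughly single-guide levels of editing. Activity also survives removal of a 3′ HDV ribozyme. The mechanism is unknown and the evidence is narrow, so he should verify his own construct.

**Question 3. When can he move on to the expression experiment?**

He should first compare the array, individual guides and a three-plasmid mixture, fixing editor and total guide DNA. If the array matches the mixture at each target base within replicate variation, he can isolate and genotype clones. If the array alone underperforms, he can try reordered spacers, a terminal repeat or a 3′ ribozyme, leaving internal processing elements until last.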